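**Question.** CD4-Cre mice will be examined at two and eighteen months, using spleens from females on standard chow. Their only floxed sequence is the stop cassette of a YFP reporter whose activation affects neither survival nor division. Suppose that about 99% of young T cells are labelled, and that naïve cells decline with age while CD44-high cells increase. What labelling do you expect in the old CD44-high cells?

**Model answer.** A compartment is being reshaped long after a slightly incomplete recombination, which can allow the rare unrecombined cells to take over. In CD4-Cre knockouts that weaken T cells, such escapees can expand as mutants disappear, turning CD44-high and mimicking mutant memory cells.

That takeover depends on recombined cells being at a disadvantage. Here, recombination only switches on a neutral label. Both kinds of cell respond equally to any available space, so nothing systematically enriches the unlabelled 1%. The shift towards CD44-high cells is ordinary ageing, reflecting lower thymic output and accumulated stimulation.

Labelling should therefore stay near 99% in both CD4 and CD8 lineages, and the old CD44-high population can be read in the usual way, as descended from recombined cells.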